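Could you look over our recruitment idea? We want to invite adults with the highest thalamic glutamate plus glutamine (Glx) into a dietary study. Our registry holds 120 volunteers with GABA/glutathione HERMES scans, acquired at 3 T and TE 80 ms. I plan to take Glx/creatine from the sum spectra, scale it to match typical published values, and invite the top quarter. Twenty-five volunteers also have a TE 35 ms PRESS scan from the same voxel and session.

Your invitations depend entirely on rank, which scaling leaves untouched. Neither HERMES sum Glx nor GABA difference Glx reliably ranks adults as short-TE PRESS does, so you could invite many of the wrong people.

Avoiding subtraction does not make the sum steadier. In the thalamus, expect its SD to be around half its mean or more, against about a third for the difference spectrum. It may also partly sort volunteers by linewidth.

Experience differs among labs, so test this in your paired scans.

1. Fit Glx all three ways, and calculate SD/mean and the correlation with linewidth for each. Check frequency drift, which affects difference Glx.
2. Compare each HERMES estimate with PRESS using a consistency intraclass correlation and a Spearman correlation controlling for linewidth.
3. Regress the paired percentage difference on the pair mean. A slope suggests that bias changes with level.
4. Accept a substitute only if consistency exceeds about 0.75.

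If both fail, as is likely, screen candidates with short-TE PRESS. Never mix different estimates in one ranking.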